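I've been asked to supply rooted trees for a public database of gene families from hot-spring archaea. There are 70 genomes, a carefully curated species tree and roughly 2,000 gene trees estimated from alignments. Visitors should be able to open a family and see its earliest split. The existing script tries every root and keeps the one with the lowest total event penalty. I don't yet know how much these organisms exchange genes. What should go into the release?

How often a gene is transferred is a poor guide to what a transfer should cost when rooting its tree. In simulated prokaryotic families, parsimonious reconciliation gets closer to the true root when transfer is expensive, even if it happens all the time. So my first job doesn't have to wait for an estimate of exchange. I'll open the script and set loss, duplication and transfer to 1, 2 and 5. Leaving the default 1/2/3 would give up accuracy, and so would making transfer cheaper.

That won't be enough if exchange is heavy. Reconciliation then pushes roots toward the tips, and in real transfer-rich bacterial families the higher cost does only a little to counter it. Visitors could see one stray sequence presented as the sister of everything else.

My second job is therefore to compute minimal ancestor deviation (MAD) roots. This needs only the gene trees and their branch lengths, and it picks the root that strays least from a molecular clock.

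Third, I need to find out which situation I'm in. I'll pull out the families spread across most of the genomes and choose a deepest species split that is trusted, reasonably balanced and rarely crossed by transfers. Then I'll count how often each method recovers it. If MAD finds that split where reconciliation roots sit near the tips, that suggests these archaea have the problem.

Fourth comes the assignment. Few events favor tuned reconciliation, even with errors in the gene trees. Heavy transfer favors MAD, and so does moderate transfer on reconstructed trees like mine. Reconciliation's advantage is known from simulations with a correct species tree and isn't established for real families, which belongs in the documentation.

I'll release 1/2/5 roots for the low-event families and MAD roots for the more mobile ones, with the method recorded on each page.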